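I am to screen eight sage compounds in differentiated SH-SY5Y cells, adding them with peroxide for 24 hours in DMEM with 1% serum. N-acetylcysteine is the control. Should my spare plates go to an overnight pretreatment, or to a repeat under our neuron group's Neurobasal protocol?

Pretreatment would leave eight different compounds judged in one liquid, and any that work best elsewhere would be underrated. An engineered antibacterial enzyme can look dead in one buffer yet kill in another at the same pH, for unknown reasons. DMEM might likewise cost me a good compound.

Here it can indeed hide carnosic acid's protection, which appears in Neurobasal without pretreatment, though the evidence is narrow and the cause unknown. N-acetylcysteine protects in both, so it cannot reassure me.

I'll take the second option, moving cells a day early into serum-free Neurobasal-A with 0.4% antioxidant-free B27. I'll titrate peroxide separately to match injury across media, include 5 µM carnosic acid as a reference, and compare protection before dropping anything.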